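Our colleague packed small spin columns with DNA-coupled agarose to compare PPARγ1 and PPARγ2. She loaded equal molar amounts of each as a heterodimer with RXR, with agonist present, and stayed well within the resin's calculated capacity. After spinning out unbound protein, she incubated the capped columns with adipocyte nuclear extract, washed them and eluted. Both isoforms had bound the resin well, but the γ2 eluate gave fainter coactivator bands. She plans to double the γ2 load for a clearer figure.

Doubling the load could make those bands fainter still. Coactivator capture can pass through a maximum as factor increases, and neither spare capacity nor the clearing spin rules this out. Two isoforms that bind resin equally may peak several-fold apart, so her result cannot distinguish weak recruitment from overloading. Receptor released during incubation might hold coactivators in solution, although that explanation is untested and the decline may not occur in her system.

She should prepare columns spanning twofold steps well below and above her present load for each heterodimer, plus one without receptor. Resin, extract, agonist, volume, timing and washes must stay constant. She should blot the eluates for a coactivator known to bind both isoforms and select, for each, the smallest load giving close to the best signal above the blank. A second known coactivator should also recover well there.

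She can then compare three independent preparations on one gel, reporting both total recovery and blank-subtracted recovery per receptor retained after washing. Any difference should also hold at neighboring loads.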